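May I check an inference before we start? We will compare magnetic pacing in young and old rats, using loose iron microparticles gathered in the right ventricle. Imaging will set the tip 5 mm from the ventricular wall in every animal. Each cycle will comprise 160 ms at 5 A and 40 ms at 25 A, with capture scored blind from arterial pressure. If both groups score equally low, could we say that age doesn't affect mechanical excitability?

Reviewers will ask about thicker chests in older rats, but your fixed distance to the wall answers them. I'd look at the fact that the load is never removed. If a test relies on a knock and its striker stays in contact, sensitive and insensitive subjects can be equally silent.

Your 5 A phase retains the iron while suppressing nearly all capture, apparently because the particles cannot fall away and strike again. Both ages would sit at the floor of the assay, and you could miss a large difference.

For the comparison to mean anything, give up that retention and let the field go to nothing for the long phase. Following steady collection, use square 20 A pulses lasting 40 ms, with a verified 0 A for the remaining 160 ms. Establish capture in young rats first. Then compare the groups over the opening few seconds, since later fading probably reflects washout.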